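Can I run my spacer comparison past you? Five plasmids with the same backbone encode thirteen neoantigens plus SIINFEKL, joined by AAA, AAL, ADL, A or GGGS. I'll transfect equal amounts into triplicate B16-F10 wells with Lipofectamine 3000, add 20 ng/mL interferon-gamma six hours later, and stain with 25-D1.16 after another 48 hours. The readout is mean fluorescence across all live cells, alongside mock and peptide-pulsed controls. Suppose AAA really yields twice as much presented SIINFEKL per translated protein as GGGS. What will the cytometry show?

Let's imagine we get the wrong ranking with perfect controls. The mock establishes background, and peptide pulsing shows that H-2Kb and the antibody work. Neither sees how much plasmid entered the cells or how much protein was made. Our mean is roughly background plus the transfected fraction multiplied by the signal per transfected cell.

To erase a twofold advantage, we would need GGGS to be delivered or expressed about twice as well as AAA. How likely is that? The backbone, DNA amount, cells and reagent are shared, and the spacers change plasmid length by only a few percent at most. Comparable preparations might differ by roughly 10–30%, enough to shuffle close competitors but unlikely to cancel twofold. A poor preparation could do it and would affect all three wells, so we should check DNA quality and repeat with a fresh preparation. Nothing here suggests that GGGS would double translation either.

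Could we hit a ceiling? Interferon-gamma strongly raises the low H-2Kb of B16-F10 over 48 hours, and endogenous SIINFEKL normally occupies only a small share, so saturation is unlikely. The more practical limit is that untransfected cells and autofluorescence make the raw difference look smaller.

We should therefore see AAA above GGGS, at roughly twice the signal after subtracting an interferon-treated mock. For illustration, a mock of 100 and GGGS of 150 would put AAA near 200. Both will probably sit well below the pulsed control. A cotransfected fluorescent marker would help resolve closer rankings, but this comparison should work as planned.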